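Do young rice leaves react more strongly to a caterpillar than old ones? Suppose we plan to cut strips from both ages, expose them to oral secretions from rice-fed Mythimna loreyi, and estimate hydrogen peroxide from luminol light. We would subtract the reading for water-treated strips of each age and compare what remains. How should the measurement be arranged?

Dialyze the secretions first, keeping what 3.5 kDa tubing retains. The reasoning starts from the signal: light reflects both the peroxide present and how efficiently the assay reports it. Crude secretions lower the light even at 1:500, whereas water does not. Subtraction therefore mixes plant response with dimming, and zero need not mean no burst.

The retained fraction at 1:100 gives measurable peroxide in highly responsive engineered rice, though dialysis's contribution, separate from the higher dose, isn't established. Apply that dilution to water-rested strips of both ages, alongside water controls, and compare readings taken beforehand and after one, three and five hours.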